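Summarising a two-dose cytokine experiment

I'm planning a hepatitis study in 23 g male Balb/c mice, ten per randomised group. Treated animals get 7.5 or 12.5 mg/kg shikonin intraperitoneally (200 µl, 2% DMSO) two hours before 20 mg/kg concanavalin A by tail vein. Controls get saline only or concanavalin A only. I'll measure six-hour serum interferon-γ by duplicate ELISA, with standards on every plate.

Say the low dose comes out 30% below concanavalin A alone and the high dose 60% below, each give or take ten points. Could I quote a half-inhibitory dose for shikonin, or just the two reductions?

Let's start with what a half-inhibitory value assumes. The familiar calculation comes from dissolved drugs tested across a full curve, with a known baseline and plateau. Two doses can't establish the plateau, so we can't find the dose giving half of shikonin's maximal effect. We can estimate the dose that halves interferon-γ, because 30% and 60% bracket that point and the saline baseline should be small.

Next we ask whether shikonin behaves as a dissolved drug. A 23 g mouse receives about 0.17 or 0.29 mg in 200 µl, or roughly 3 or 5 mM. Shikonin is poorly water-soluble, so in 2% DMSO we should expect a suspension. If dissolution capped exposure equally at both doses, we would expect similar reductions, whereas our supposed response doubles. An evenly dispersed suspension still has a defined administered dose, so we can interpolate, although the number belongs to this formulation and we need to resuspend before each injection.

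We also lack a DMSO-matched control. Each mouse gets only 4 µl, roughly 0.2 g/kg, which is unlikely to cause suppression on this scale and cannot explain the difference between doses. Giving the concanavalin A controls the same vehicle would remove any small offset.

Now we put 50% two-thirds of the way between the responses. That gives about 10.5 mg/kg on a log-dose scale and 10.8 on a linear one, so the choice of scale barely matters. Shifting both reductions by ten points moves the crossing to roughly 9 or 12.5 mg/kg.

So we can report the two reductions as the measured results and add that roughly 11 mg/kg, given intraperitoneally in this formulation, would halve six-hour serum interferon-γ. We should label that a two-point interpolation, with 9–12.5 mg/kg as a rough range, and not present it as a fitted potency with a confidence interval.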